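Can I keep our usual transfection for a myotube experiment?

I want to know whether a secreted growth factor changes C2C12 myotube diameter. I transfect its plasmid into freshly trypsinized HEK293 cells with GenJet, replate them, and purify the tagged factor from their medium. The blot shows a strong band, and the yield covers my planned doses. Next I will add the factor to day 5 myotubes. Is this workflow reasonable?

Yes, carry on. GenJet transfection in suspension is a concern when the treated cells are C2C12 myoblasts that must later fuse, since it impairs their differentiation. Those cells should be transfected while attached and nearly confluent, then switched to differentiation medium about 3.5 hours later.

Your plasmid goes into HEK293 cells, which only have to secrete the factor and already make enough. Your C2C12 cells never undergo transfection. Differentiate them normally, add the purified factor, and compare their diameters with those of myotubes given a matching mock preparation.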